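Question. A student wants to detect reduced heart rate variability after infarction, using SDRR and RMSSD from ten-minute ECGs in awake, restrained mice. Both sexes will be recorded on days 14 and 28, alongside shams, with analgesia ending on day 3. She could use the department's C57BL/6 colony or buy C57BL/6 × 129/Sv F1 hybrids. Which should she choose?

Model answer. Analgesics can distort an ECG, but dosing ends eleven days before recording. The more important issue is that she must detect a loss in subjects that may have different amounts to lose. When injury brings everything down to a similar level, the starting value determines the size of the effect.

These two backgrounds can indeed finish at similar values. Restrained C57BL/6 mice begin close to that level, probably owing to sympathetic predominance, so the colony risks a false negative. Hybrids can begin three to four times higher and decline by 60–80%.

She should choose the hybrids, provided that their higher baseline appears under her own conditions, since the evidence across laboratories is mixed. Before surgery, she should record a few of each background with identical acclimatisation, and look for a severalfold difference. She should then power for a decline below 60% and allow for roughly half dying, buying two females or 2.5 males per infarcted survivor.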